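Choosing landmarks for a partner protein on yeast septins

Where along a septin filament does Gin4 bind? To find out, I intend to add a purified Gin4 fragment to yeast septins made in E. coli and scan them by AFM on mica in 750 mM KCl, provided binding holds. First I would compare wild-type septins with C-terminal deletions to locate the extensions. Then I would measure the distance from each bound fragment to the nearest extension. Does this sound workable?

Establish what your landmarks are made of before measuring from them. Under your conditions, one yeast septin complex, and possibly others, displays dots about every 32 nm without any partner added. They line one side of single filaments and the outer faces of pairs. Deleting the extension of either of two subunits removes them while filaments still form.

That makes them tempting to label as extensions, but whatever an extension carries would disappear too. The dots occasionally merge, and they are most likely E. coli lipid. Since that judgement comes from how they look and behave, they could yet be coiled coils or detergent. A fragment sitting on a dot therefore need not be touching an extension.

First, scan septins alone so that you do not count existing dots as Gin4. Identify a dotted and a bare construct by imaging, because not every deletion works. Removing a third subunit's extension leaves dots at a tighter spacing.

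Next, extract matched amounts of those two constructs with chloroform and methanol. In parallel, extract a sample spiked with lipid, using at most what the dots would contain given their size and number. Run everything on a thin-layer chromatography plate with a buffer blank and standards for phospholipids and your detergent.

If you see the spike but neither lipid nor detergent in the constructs, favour protein and do no cleanup. A missed spike means the assay needs more sensitivity.

If either substance turns up, it came through purification, and enrichment in the dotted construct hints that it forms the dots. Washing immobilized septins with CHAPS is worth trying, although nobody can promise it works. Dialyze it away, confirm that the complex is whole, and rescan with and without added lipid. Loss followed by restoration with lipid argues for bound lipid.

Run the plate before the docking series, and meanwhile call your landmarks "extension-dependent dots".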